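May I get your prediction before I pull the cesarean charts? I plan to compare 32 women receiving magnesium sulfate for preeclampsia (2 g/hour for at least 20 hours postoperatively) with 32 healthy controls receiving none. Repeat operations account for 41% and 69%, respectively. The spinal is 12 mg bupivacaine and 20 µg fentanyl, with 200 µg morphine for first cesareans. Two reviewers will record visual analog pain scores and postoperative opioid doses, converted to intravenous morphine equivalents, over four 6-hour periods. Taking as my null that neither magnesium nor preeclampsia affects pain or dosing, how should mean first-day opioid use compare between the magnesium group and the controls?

I'll start by following the opioid from the spinal to the chart total. Everyone gets bupivacaine and fentanyl, which wear off within a few hours. Only first cesareans get intrathecal morphine, which lingers in the cerebrospinal fluid and relieves pain for roughly 12 to 24 hours, nearly your whole observation window. Because it is given before surgery, it never enters the postoperative tally, yet it replaces many of the doses that would. Adding 200 µg to the total would not capture that effect.

Next I ask who receives it. First cesareans make up 59% of the magnesium group, about 19 women, and 31% of the controls, about 10. The magnesium group therefore has nearly twice as many women with long-acting analgesia already in place.

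I also wonder whether repeat surgery itself hurts differently, through adhesions or less preceding labor. That difference is probably modest and could run either way. Multiplied by a 28-point imbalance, even 5 mg per woman would shift the means by only about 1.4 mg. The spinal morphine should matter much more. If I assume, roughly, 15 mg of first-day intravenous morphine equivalents with it and 40 mg without it, the magnesium group averages about 25 mg and the controls about 32 mg.

So even under your null, I expect lower mean opioid use in the magnesium group, by roughly 5 to 10 mg or about a fifth, although 32 per group may not make that statistically significant. The gap should emerge as the spinal block fades, possibly with lower pain scores too, and would mimic magnesium sparing opioid. I would record each woman's actual intrathecal morphine and compare first cesareans with first and repeats with repeats, ideally choosing controls matched that way. Within those strata, your null predicts no difference.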